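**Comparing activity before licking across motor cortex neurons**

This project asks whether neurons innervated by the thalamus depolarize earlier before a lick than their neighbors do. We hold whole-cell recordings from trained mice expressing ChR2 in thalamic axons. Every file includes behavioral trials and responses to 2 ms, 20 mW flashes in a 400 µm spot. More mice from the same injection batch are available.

The 20 mW flashes matter, because light this strong lets direct responses survive tetrodotoxin (TTX) alone in vivo. That provides a way to calibrate our existing files.

1. Record about 15 additional cells with matching light and depth, since latency depends on stimulation conditions.
2. After each baseline, apply 1 mM TTX topically. Slice concentrations might spare deep relays. Leave out the slice additive 4-aminopyridine, an unnecessary convulsant here.
3. Inject current to verify spike block, then flash again. Only direct responses should persist, because relays must fire.
4. Check some survivors with 20 mM NBQX and 30 mM AP5, and inspect sections for labeled local somata. These controls address nonsynaptic and local sources.
5. Set the baseline latency cutoff that best distinguishes the groups, anticipating about 5 ms. Substantial overlap means each cell needs its own TTX test.
6. Sort the behavioral recordings by that cutoff before comparing pre-lick timing. Counting every light-responsive cell as innervated would mix the populations and could hide a difference.

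Weak connections may go unnoticed, so describe the comparison group as lacking detectable direct input.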